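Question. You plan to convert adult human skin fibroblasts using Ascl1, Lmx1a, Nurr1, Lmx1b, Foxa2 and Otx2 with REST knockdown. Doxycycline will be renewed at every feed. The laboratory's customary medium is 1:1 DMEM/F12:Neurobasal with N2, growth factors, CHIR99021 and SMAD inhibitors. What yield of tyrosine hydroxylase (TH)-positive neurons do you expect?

Model answer. Fading induction is an obvious concern, but the doxycycline is regularly replaced.

The medium is inherited, and inherited conditions can conceal a cell's ability. For that to happen, however, the cell's needs must differ from what the recipe supplies. Human glial progenitors are such a case: CHIR99021 lowers their TH efficiency, and they do far better in B27/Neurobasal without the small molecules.

These cells are adult fibroblasts, which prefer this base and benefit from CHIR99021. Removing CHIR99021 lowers their TH efficiency, and removing everything sharply reduces neuronal yield. I would use the customary medium unchanged and expect roughly 20% of the converted neurons to be TH-positive at three weeks, treating that figure as approximate because it rests on few replicates.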